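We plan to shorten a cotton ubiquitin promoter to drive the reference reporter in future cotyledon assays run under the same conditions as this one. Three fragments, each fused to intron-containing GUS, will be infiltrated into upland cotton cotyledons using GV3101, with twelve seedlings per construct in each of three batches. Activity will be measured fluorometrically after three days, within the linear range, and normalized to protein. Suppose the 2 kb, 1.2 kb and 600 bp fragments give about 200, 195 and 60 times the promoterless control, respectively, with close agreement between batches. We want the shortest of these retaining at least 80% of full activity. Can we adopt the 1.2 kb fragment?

Our threshold is 80% of 200, or 160 times the control. The 1.2 kb fragment retains about 98% of full activity and the 600 bp fragment about 30%, and subtracting background barely moves either figure. So we need to ask whether anything could make a substantially weaker promoter look equal to the full one.

Agrobacterium can express an ordinary GUS gene, but it cannot splice out the intron, so we are measuring plant expression. Endogenous activity and fluorescence from the cotton extract are represented in the promoterless control, and are tiny beside these signals. A detection ceiling could flatten the difference between the two longer fragments, but we measured within the linear range.

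Delivery is a more plausible worry, since normalizing to protein does not correct for how many cells received T-DNA. However, we have 36 seedlings per construct across three closely agreeing batches. Patchy infiltration is unlikely to lift a fragment from below 160 to about 195 consistently.

We might also wonder whether high T-DNA copy number masks a difference that would appear at single copy, or whether the deleted 800 bp matters in roots, under stress or after stable integration. Those possibilities would matter if we were moving the promoter into transgenic lines or other tissues. We are going to use it in the same cotyledon assay under the same conditions, so the activity we measured is the activity we need.

We can adopt the 1.2 kb fragment. It is the shortest of the three that meets our criterion, and there is little risk that it actually falls below 80% in this assay.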